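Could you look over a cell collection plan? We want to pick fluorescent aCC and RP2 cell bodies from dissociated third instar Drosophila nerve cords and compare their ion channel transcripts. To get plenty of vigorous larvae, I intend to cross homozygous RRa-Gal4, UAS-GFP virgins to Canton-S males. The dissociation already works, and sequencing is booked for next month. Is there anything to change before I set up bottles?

Collect larvae directly from the homozygous stock, and drop the Canton-S cross. Outcrossing leaves one driver-GFP chromosome, which by third instar generally lights up only aCC. Two copies make RP2 visible as well. Because you pick by fluorescence, your planned collection could contain almost no RP2 cells.

Experience differs between labs, so examine a few intact preparations at your rearing temperature first. Look for RP2 posterior to aCC in each hemisegment, and for green terminals on muscles 2, 9 and 10 in addition to aCC's on muscle 1.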